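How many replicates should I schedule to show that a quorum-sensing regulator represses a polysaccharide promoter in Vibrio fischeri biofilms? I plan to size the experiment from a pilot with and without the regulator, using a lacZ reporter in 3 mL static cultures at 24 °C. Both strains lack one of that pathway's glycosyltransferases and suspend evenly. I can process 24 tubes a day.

Most people would worry about clumps spoiling the optical densities, but your even suspensions dispose of that. My concern is that an engineered stock is standing in for normal cells, so its own contribution may be counted as your result. Some Bacillus production strains do this to cloners: old vector DNA in the chromosome can give a positive plasmid PCR without any transformation.

Your missing glycosyltransferase could also supply a signal, leaving you with a sample size calculated for repression that normal biofilms scarcely show.

Deleting that matrix gene can make regulator loss roughly double promoter activity, while intact cells barely respond. The evidence covers only one regulator and promoter, so pilot yours in both backgrounds. Divide each day's tubes into six each of wild type, regulator mutant, matrix mutant and double mutant, homogenizing whole cultures at harvest. Test the interaction in a two-way ANOVA on log activity. Then set the final replicate number from the intact pair's scatter and the smallest effect that would matter, and rest your biofilm claim on that pair.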